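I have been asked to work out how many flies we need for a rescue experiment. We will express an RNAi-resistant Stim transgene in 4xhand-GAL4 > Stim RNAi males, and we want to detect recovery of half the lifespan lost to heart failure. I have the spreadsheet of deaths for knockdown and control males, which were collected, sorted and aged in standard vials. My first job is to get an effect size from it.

Deaths under this driver probably have two sources, because hand is also expressed in the wing hearts, and Stim knockdown leaves damaged wings that can trap flies. The spreadsheet may overstate the cardiac deficit about 2.5-fold, which would leave my experiment underpowered. That factor rests on little evidence, so I need a fresh pilot. I will cut both wings off every fly, controls included, on eclosion day, and subtract the knockdown median lifespan from the control median. After checking that gap against wing-sparing tinC-GAL4, I will size the rescue, also clipped, to detect half of it.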